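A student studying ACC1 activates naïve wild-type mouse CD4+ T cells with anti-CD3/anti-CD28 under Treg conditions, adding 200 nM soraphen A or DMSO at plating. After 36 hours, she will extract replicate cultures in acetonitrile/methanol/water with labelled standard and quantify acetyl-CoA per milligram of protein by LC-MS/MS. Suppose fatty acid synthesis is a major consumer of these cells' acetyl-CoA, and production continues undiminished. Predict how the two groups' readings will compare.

I start with what the instrument measures, which is the total acetyl-CoA extracted from the cells, relative to a labelled standard. Soraphen A blocks the carboxylase that converts acetyl-CoA to malonyl-CoA, and 200 nM is well above its low-nanomolar potency. By 36 hours, activated T cells are growing and making lipid. If a major outlet closes while production continues, acetyl-CoA should accumulate until other outlets, such as sterol synthesis and acetylation, take up the extra flow.

Could mitochondrial acetyl-CoA hide that rise? ACC1 draws on the cytosolic pool, whereas extraction combines all compartments. If the cytosol held a third of the total and its content doubled, for illustration, the reading would rise by only a third. To erase the effect, the cytosolic share would have to be tiny or the mitochondrial pool would have to fall correspondingly. Nothing here suggests such a fall, so I expect dilution of the effect with its direction preserved.

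I also wonder whether the denominator could create a rise. The drug may restrain growth, leaving less protein per culture. However, fewer or smaller cells also contribute less acetyl-CoA, so normalising to protein largely corrects for this. If the drug had no effect on the pool, I would expect similar normalised readings even with somewhat different yields. Signal from other molecules is also unlikely to matter, because chromatography and the mass transition distinguish acetyl-CoA from related esters, while the standard corrects for ion suppression and losses after its addition.

I predict that the soraphen A cultures will contain more acetyl-CoA per milligram of protein than the DMSO cultures. The stated assumptions do not fix the size of the increase, but a moderate rise is likeliest, and it will probably understate the proportional change in the cytosol.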